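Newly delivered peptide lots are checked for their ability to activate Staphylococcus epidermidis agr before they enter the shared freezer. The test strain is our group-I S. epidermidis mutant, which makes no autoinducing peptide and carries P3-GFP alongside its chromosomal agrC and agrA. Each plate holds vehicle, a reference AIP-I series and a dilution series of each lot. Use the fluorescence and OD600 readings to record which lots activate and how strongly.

1. Note the host. Native inhibitors can appear to be activators when AgrC and AgrA are moved into Bacillus subtilis, where basal AgrA activity can also narrow the window. This strain is S. epidermidis itself, so no confirmation in another host is needed.
2. Divide blank-corrected fluorescence by OD600 to allow for cell density.
3. Calculate (sample − vehicle)/(saturating AIP-I − vehicle) so that plates are comparable.
4. Record a reproducible, dose-dependent rise as activation, because it is already the native response. Report EC50 and maximum beside the reference values to show each lot's strength.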